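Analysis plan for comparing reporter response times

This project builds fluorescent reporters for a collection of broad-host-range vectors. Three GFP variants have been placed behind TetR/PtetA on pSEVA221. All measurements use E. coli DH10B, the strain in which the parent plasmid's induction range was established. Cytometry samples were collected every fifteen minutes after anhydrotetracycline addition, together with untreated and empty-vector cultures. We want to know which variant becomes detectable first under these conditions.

Use inducer addition as time zero and analyze the curves in the standard way. For each replicate, subtract the matched untreated median, interpolate when the signal crosses a prespecified detection threshold, and compare those times across variants.

That clock could fail in P. putida, where this cassette can be nearly fully active before induction. Findings there vary by laboratory and design, so anyone transferring the reporters should test their own cassette and backbone. These measurements all come from the established E. coli host, so no adjustment is needed.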